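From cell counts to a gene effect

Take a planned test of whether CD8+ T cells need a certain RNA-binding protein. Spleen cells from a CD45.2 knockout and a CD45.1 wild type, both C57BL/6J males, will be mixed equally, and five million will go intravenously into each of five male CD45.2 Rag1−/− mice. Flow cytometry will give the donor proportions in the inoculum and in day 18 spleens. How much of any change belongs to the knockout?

Most people would divide the final CD45.2/CD45.1 ratio by the starting one. Each final count is the number injected times a net yield, so this quotient equals G × B, where G is the gene's effect and B is the relative yield without any mutation, assuming the two multiply.

B is not 1. In this transfer, wild-type CD45.1 CD8+ cells outnumber wild-type CD45.2 cells severalfold in day 18 spleens, although CD4+ T and B cells stay even.

Define L = log2(final ratio/starting ratio) for each host. Then L = log2 G + log2 B. Five matched hosts given wild-type littermate cells and the same competitors supply log2 B alone. If that group shifts, the first correction to try is:

log2 G = mean L(knockout) − mean L(wild type).

*Why do the CD45.1 cells win, and would the answer change this design?*

The cause is unknown. They might react mildly to host CD45.2, or the strains might differ at other genes. Either would also act in the wild-type mixture, so inject that group alongside the knockout group.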